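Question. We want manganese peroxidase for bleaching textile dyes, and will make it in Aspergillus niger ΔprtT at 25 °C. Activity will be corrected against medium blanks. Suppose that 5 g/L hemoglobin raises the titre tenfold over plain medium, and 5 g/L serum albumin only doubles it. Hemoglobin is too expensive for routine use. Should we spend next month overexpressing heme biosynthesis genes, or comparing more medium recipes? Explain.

Model answer. Hemoglobin can itself oxidise assay substrates, but the blanks allow for that. The weaker point is that one ingredient of a bulky additive is getting credit for the whole. Any material supplied in quantity can have effects unrelated to its special feature. In fruit flies, overexpressing an enzyme in clock cells can shift activity between day and night, yet unrelated proteins can do likewise, possibly through the burden of making them.

Here the special feature is heme, and the bulk is grams of protein. Albumin seems to cover this, but one protein needn't represent the others. We could overrate heme and spend a month engineering a supply that is already adequate.

Compare recipes first. Even in ΔprtT, heme-free soy protein or skim milk can reproduce hemoglobin's boost, while hemin may do nothing. Albumin happens to give only a small part of the gain. Laboratories report mixed results, so test this in the production strain. Add 5 g/L soy protein or 7.5 g/L skim milk from autoclaved stocks, alongside filtered hemoglobin at matched protein doses, freshly prepared hemin, and no supplement. Assay daily for four days. If soy or milk matches hemoglobin, use it, and take up heme engineering only if hemin helps, alone or on top of protein.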